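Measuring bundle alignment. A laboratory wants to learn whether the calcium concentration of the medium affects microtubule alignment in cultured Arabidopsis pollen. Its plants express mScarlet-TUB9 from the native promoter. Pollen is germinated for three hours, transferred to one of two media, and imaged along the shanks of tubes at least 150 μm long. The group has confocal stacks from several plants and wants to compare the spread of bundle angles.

The customary approach is to trace tagged tubulin, and its weakness in Arabidopsis pollen is that grains show mostly diffuse fluorescence. Native promoters and matching mutant backgrounds do not cure this, nor does switching to EB1. An experiment that includes hydration or the ungerminated grain therefore calls for a moderately expressed MAP4 microtubule-binding domain fusion, LAT52::mCherry-MBD.

Every measurement here comes from an established tube, where N-terminal mScarlet fusions of TUB9 or TUB4 do label microtubules. Poor labelling in grains has no bearing on the question, so the laboratory should analyse the stacks it has.

Define a shank region at a fixed distance behind each tip, avoiding the apex, which normally holds few microtubules. Trace the bundles and measure their angles to the local tube axis. Calculate the spread for each tube, average by plant, and compare the two media with plants as replicates.

Pollen markers have not performed equally well in everyone's hands, so include the ordinary control. Filaments should be distinct in untreated tubes and disappear after about 15 minutes in 1.5 μM oryzalin.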